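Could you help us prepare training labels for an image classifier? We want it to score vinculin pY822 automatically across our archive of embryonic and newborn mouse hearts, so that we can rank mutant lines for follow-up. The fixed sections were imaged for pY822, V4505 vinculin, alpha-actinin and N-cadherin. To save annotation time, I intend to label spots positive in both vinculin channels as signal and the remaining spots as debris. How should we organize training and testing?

Change the labeling rule first, because it would teach the classifier to reject most of your target. During normal heart development, pY822 is chiefly found in cytoplasmic dots that V4505 does not recognize. A conformational change may be responsible, although that is unproven. A model could reproduce your labels perfectly and still rank the lines wrongly.

1. Establish what counts as real by staining newborn wild-type and Y822F hearts together. Authentic dots disappear when the site cannot be phosphorylated. If you lack the mutant, phosphatase treatment and another pY822 antibody offer weaker support.

2. Set detection thresholds from the negative controls. Annotate qualifying spots throughout alpha-actinin-positive cells, with V4505 hidden from annotators.

3. Leave V4505 out of the model's inputs, so that overlap cannot become a criterion.

4. Split training and test data by animal, and include negative-control tissue in the test set.

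5. Rank lines against age-matched controls, since the signal fades after birth. Cross-check the ranking against background-subtracted pY822 intensity over the full cardiomyocyte area, and use N-cadherin to identify any junctional shift.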